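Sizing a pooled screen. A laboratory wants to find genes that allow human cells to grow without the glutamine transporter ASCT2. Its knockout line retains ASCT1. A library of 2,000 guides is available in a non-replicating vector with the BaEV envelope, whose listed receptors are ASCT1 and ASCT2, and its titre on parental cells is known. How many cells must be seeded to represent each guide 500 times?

Using the parental titre could overstate coverage a thousandfold, leaving many guides absent. That titre mainly measures entry through ASCT2. Human ASCT1 admits BaEV vectors very poorly, despite supporting strong fusion, so a modest surplus will not help. Repackage the library with VSV-G, or first test several doses on the actual knockout and measure the background-subtracted transduced fraction, f. Then seed 2,000 × 500/f cells. If f is 0.001, that means a billion. The gap is documented in few cell clones, so let your own measurement decide.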